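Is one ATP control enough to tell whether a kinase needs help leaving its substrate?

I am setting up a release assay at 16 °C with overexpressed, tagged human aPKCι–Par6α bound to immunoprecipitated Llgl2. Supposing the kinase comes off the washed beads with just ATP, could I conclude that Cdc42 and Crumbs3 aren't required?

Best answer: No. Expect most of it to come off within minutes, likely because washing removes ADP that normally stalls the complex. Supply ADP beforehand and efficient release requires the regulators as well as ATP.

Treat your beads with 10 μM ADP plus 10 mM MgCl₂. Then follow two reactions for 15 minutes at 16 °C: one with 100 μM ATP, and one that also contains 1.4 μM Cdc42 Q61L, 100 μM GTPγS and 100 μM Crumbs3 C-terminal peptide. The first should retain most kinase and the second should lose it. Base your conclusion on that comparison.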